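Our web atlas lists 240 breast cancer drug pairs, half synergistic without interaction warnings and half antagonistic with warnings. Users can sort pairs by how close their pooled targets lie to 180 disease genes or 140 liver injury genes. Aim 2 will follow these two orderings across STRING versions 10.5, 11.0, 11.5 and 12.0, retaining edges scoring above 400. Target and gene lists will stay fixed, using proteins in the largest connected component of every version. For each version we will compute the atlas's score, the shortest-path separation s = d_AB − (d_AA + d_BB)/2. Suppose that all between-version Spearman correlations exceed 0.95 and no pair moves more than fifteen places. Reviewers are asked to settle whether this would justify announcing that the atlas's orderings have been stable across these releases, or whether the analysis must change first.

The proposed claim concerns the order users see, so the issue is whether these statistics could look reassuring while that order changed materially. The division into two classes is one candidate, since well-separated groups can sustain a correlation despite internal reshuffling. However, two equal, fully separated groups shuffled at random internally would give a Spearman correlation of about 0.75, well below 0.95. The fifteen-place limit also excludes a few large moves hiding within a good overall correlation, as no pair would travel more than about 6% of the list.

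The score itself might be insensitive to network revisions. At this threshold STRING is dense and shortest paths take few values, which raises the possibility of ties. Yet s averages over many proteins, giving much finer gradations, and pairs tied through identical targets would be tied in the atlas too. The d_BB term is common to all pairs within an ordering, so it could shift scores without shifting ranks, but no claim is being made about absolute scores. Ranks might also persist because they largely reflect target number, shared drugs or well-connected proteins, or because successive releases inherit much of their evidence. These would be explanations of the stability. They would matter to a claim that the score predicts synergy or liver injury, but would leave this descriptive statement true.

Finally, changing inputs could confound the comparison, but fixed lists drawn from proteins connected in every version keep distances defined and isolate the effect of the network. The score tested is also the one the atlas uses, so substituting another metric or a degree-matched null would answer a different question.

The supposed results would, with high confidence, justify announcing that both orderings were stable across STRING 10.5 to 12.0 for these lists at the stated threshold. The analysis should proceed unchanged.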